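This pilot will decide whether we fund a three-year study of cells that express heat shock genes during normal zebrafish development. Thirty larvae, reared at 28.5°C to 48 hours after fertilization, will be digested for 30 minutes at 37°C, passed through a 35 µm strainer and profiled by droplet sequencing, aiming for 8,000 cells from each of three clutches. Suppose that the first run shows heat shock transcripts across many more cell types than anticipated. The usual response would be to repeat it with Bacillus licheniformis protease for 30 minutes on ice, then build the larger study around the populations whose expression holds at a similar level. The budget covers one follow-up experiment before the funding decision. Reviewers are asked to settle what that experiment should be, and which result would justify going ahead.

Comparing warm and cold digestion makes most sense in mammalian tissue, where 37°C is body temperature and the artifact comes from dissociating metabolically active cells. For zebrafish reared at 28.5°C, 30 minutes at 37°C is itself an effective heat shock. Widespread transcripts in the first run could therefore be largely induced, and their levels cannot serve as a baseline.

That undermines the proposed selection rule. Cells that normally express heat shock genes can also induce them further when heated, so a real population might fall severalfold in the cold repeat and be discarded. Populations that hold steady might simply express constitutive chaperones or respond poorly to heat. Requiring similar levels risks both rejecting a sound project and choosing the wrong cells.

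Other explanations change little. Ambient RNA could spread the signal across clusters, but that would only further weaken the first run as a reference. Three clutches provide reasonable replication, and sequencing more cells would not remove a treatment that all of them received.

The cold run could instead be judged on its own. That would require cold digestion to leave these particular genes alone. Chilling slows transcription, but the cells are still alive while a protease pulls them apart, and slower does not mean silent. General principles cannot say whether the remaining response matters. The answer rests on a small amount of experimental evidence from zebrafish larvae, where half an hour of cold digestion still induces heat shock genes, along with a set of genes peculiar to the cold. A positive cluster in the cold run would therefore be of unresolved origin, whether or not it matched the warm run.

The single follow-up should remove digestion altogether. The first run already supplies candidate genes and cell type markers, so the money should go to multiplexed fluorescent in situ hybridization on whole larvae from three clutches, fixed directly from 28.5°C at 48 hours. Probes should distinguish inducible genes from their constitutive relatives, and deliberately heated siblings should confirm that the probes work.

Funding is justified if the same identifiable populations show expression clearly above background in unheated larvae from all three clutches, even if it is much weaker or narrower than the pilot suggested. Signal confined to heated siblings would not justify it.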